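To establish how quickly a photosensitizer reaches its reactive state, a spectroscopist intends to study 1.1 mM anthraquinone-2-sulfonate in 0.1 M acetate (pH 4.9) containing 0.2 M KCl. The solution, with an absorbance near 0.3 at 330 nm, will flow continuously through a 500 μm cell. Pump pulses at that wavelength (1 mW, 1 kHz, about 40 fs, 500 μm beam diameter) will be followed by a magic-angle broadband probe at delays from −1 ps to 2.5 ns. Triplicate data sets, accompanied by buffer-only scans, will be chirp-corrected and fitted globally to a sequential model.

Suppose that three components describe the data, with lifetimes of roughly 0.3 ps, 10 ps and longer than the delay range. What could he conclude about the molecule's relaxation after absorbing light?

If reproducible data and clean blanks gave a wrong answer here, the cause would have to involve the quinone itself, since buffer scans cannot reveal its nonlinear excitation or its reactions with the medium.

Nonlinear excitation can be sized directly. Each 1 μJ pulse delivers roughly 0.5 mJ/cm², or 8 × 10¹⁴ photons/cm². The absorbance implies a cross-section near 2 × 10⁻¹⁷ cm², so only about 2% of molecules are excited, far below saturation. At roughly 10¹⁰ W/cm², two-photon absorption should be minor beside this resonant absorption, although the solvent and windows will give a brief artefact around time zero. Flow limits photoproduct accumulation.

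The other unseen step is reaction with chloride, because the quinone triplet is a strong oxidant. A rough quenching constant of up to 10⁹ M⁻¹ s⁻¹ gives a reaction time of about 5 ns or longer at 0.2 M. That could cause some decay late in the scan and greatly shorten the eventual triplet lifetime. However, even diffusion-limited quenching would take hundreds of picoseconds, much too long to account for either fast component.

A sequential fit also cannot identify states by itself. Here, though, rapid intersystem crossing is expected from the closely spaced nπ* and ππ* states of an anthraquinone. Modest narrowing or shifting of an already formed triplet spectrum during the 10 ps step would support assigning that step to relaxation.

He could reasonably conclude that the excited singlet crosses to the triplet manifold in about 0.3 ps, followed by vibrational and solvent relaxation, possibly with internal conversion between triplets, in about 10 ps. The reactive triplet thus forms in under a picosecond, settles within tens of picoseconds and persists beyond 2.5 ns in this electrolyte. Its full lifetime remains unmeasured.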